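A tumour cell rich in cytokeratin glows clearly among blood cells when stained with directly labelled antibodies. One with little cytokeratin usually goes uncounted, although brighter, two-step staining can reveal it. Checking the method only on bright cells conceals the loss.

Mycobacterial screens have a comparable blind spot. Chemical induction produces enough protein to expose some growth-inhibiting genes, while others show their effect only when the repressor is removed altogether. Each assay finds the candidates that clear its bar and makes the rest look negative.

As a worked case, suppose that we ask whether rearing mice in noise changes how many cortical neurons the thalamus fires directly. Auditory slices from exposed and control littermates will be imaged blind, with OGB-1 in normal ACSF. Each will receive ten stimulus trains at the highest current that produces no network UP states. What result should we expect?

The limited current resembles partial induction, and neurons needing more drive will drop out like the dim tumour cells. Both groups will probably yield very low counts, which could hide a real effect. If rearing shifts the burst threshold, the groups will also receive different currents, which could create a false one.

The underlying difficulty, documented so far in few slices, is that UP states often appear before short-latency spiking as current rises. Staying beneath them excludes direct targets, and a brighter dye cannot reveal spikes that never occur. Select a current, matched between the groups, that in each slice dependably triggers UP states in normal ACSF but not in ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. Confirm an undiminished early field potential, and compare counts obtained in that high-divalent bath.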